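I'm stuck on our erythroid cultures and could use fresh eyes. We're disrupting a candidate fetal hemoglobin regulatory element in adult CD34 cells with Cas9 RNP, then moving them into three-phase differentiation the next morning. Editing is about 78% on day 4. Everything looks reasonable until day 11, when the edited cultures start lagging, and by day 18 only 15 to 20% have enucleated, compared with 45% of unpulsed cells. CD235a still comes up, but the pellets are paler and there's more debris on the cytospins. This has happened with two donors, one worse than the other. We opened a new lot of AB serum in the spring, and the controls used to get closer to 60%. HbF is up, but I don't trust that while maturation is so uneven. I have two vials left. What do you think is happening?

My best bet is that the new serum supports terminal maturation poorly, and cells stressed by editing tolerate it worst. The drop in controls from 60% to 45% fits that. However, a late defect with pale pellets in two donors could also be a real consequence of disrupting the element, and unpulsed controls can't separate the two.

Before thawing either vial, test serum lots on any spare CD34s until enucleation is back near 60%. Use fresh EPO and holo-transferrin, typically 3 U/mL and 330 µg/mL, since poor iron supply also gives pale cells. Genotype any saved late samples too, because editing falling from 78% would suggest selection against edited cells.

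Then split one vial into unpulsed, AAVS1-edited, current guide and second guide arms, each in current and validated serum. Allow 48 hours of recovery before differentiation. Rescue by serum implicates the medium. If AAVS1 also lags, lower the RNP dose or soften the pulse. If only your current guide fails, suspect off-target cutting and switch. If both target guides fail in good serum, the effect is probably real, so check neighboring gene expression, large deletions and, especially within the beta-globin locus, globin chain balance.

You're right to distrust the HbF, since stress and immaturity can both inflate it. Compare cells sorted to the same stage by CD49d and Band 3, and keep the last vial for confirmation.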